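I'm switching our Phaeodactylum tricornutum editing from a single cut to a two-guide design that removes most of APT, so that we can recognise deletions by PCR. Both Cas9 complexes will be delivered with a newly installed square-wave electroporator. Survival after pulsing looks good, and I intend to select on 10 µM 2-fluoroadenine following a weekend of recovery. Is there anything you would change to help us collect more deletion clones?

I would supplement the 10 µM 2-fluoroadenine plates with adenine at 5 mg/L. Without it, expect substantially fewer knockouts, however well the cells survive pulsing. Although adenine injures wild type and your mutants will lack its salvage enzyme, it helps them come through selection while unedited cells still die.

The size of this effect is not well established. Spread half of your first transformation with adenine and half without, keeping the drug and guide-free controls on both, and count genotyped knockouts per cell plated. Leave your stock cultures unsupplemented.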